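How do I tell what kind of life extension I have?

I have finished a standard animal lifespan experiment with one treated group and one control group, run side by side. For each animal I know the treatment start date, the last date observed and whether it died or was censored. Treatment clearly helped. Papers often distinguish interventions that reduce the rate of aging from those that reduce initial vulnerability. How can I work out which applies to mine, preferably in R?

**Accepted answer**

One cohort cannot settle that, however small its P values.

Those papers usually fit the Gompertz hazard, h(t) = a·exp(bt), and see which parameter changes significantly. But log HR(t) = Δlog(a) + Δb·t, so baseline and slope can trade off while delivering the same benefit. Surplus early deaths under treatment look like slower aging, and a shortage looks like faster aging. The model also treats animals as homogeneous, and husbandry may alter when they die. Your hazard ratio could replicate while your label does not. Bootstrapping by cage won't help, since it resamples the same cohort.

Here is what to do.

1. Present survival curves and the Cox hazard ratio as your main findings.
2. Set time zero to treatment onset in both groups, keeping only animals alive then. Load flexsurv and run `flexsurvreg(Surv(t, event) ~ drug, anc = list(shape = ~drug), data = d, dist = "gompertz")`.
3. Give each group's baseline hazard (the rate) and mortality doubling time (ln(2)/shape) together, with intervals.
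4. Plot the fits over the Kaplan–Meier curves. Refit with delayed entry, and again with the longest lives censored. If a and b move oppositely, suspect compensation before proposing a biological trade-off.
5. For now, conclude that treatment prolonged survival and that the split requires confirmation.
6. Most importantly, obtain an independent cohort and fit it on its own. Compute z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²) from the two treatment effects on shape and their standard errors. Repeat for the effects on log rate. Classify only if the effect returns in the same direction at a similar size. Calling the other parameter unchanged takes narrow intervals around zero.

The evidence for this instability is narrow, coming from female mice at one institution, and cannot separate real husbandry effects from fitting artifacts. These checks are precautions rather than validated rules, and large replicated experiments may well support a label.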